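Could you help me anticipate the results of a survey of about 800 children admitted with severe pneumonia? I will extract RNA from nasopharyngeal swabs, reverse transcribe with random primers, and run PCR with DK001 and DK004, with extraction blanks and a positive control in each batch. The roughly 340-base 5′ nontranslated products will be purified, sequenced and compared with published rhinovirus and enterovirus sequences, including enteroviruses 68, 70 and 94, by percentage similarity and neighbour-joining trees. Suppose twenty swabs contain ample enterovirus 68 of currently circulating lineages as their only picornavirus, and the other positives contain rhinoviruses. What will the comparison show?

Your result depends first on whether the primers pick up enterovirus 68. Although DK001 and DK004 are used for rhinovirus screening, they target 5′ nontranslated motifs conserved across rhinoviruses and enteroviruses. With ample template and no competing picornavirus, those twenty swabs should give clean, readable products. The deletions characteristic of recent lineages lie in the spacer just before the coding region, downstream of your amplicon, so they should not interfere.

The other question is whether recombination could make this region point to the wrong type. It often does among enteroviruses of species A to C, which is why formal typing uses VP1. To mislead you here, though, circulating enterovirus 68 would need to have acquired another type's 5′ region, or your rhinoviruses would need to carry one from enterovirus 68. Neither is a recognised feature of these viruses. Enterovirus 68 keeps a distinctive sequence here, and 340 bases should provide dozens of differences from its relatives.

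You should therefore see the twenty sequences match enterovirus 68 best, at roughly 95 to 100% identity with recent strains and somewhat less with the 1962 Fermon prototype. Identity to enteroviruses 70 and 94 should be clearly lower, roughly in the 80s or below, with rhinoviruses more distant still. In the neighbour-joining tree, the twenty should form a well-supported group with the enterovirus 68 references, while the other positives fall among the rhinoviruses. Include recent references, and use VP1 sequencing for formal confirmation and clade assignment.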